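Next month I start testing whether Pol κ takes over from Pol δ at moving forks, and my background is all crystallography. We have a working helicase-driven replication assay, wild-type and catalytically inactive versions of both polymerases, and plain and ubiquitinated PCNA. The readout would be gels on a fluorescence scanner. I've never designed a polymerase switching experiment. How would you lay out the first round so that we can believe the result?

I'd start forks with wild-type Pol δ, add inactive Pol κ once they're moving, and ask whether elongation slows. Both active enzymes make identical-looking DNA, so the dead one turns a takeover into a visible stall. Wild-type κ is the complementary test, since it should give slower but continuing growth.

First establish a time course in which δ products lengthen steadily, and measure κ alone for comparison. If your assay contains Pol ε, it will normally make the leading strand, so use conditions where δ does that job or follow lagging strands instead. Use a fluorescent primer, or a pulse of labelled nucleotide followed by an unlabelled chase, to follow strands that have already started.

Split one running reaction into buffer, wild-type κ, dead κ, wild-type δ and dead δ, the last pair showing how quickly δ is replaced. Dead δ may not stall forks promptly, because a helicase such as SV40 T-antigen can hold the otherwise short-lived δ for minutes. With δ around 10 to 20 nM, try competitors at 10, 30 and 100 nM, keeping the added salt and glycerol equal. Then take a partly inhibitory concentration and compare plain and ubiquitinated PCNA side by side. Sample at addition and three later times, starting within a minute, run alkaline gels, and plot median length against time to get rates. Repeat on three separate days.

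Check beforehand that both PCNA forms support similar δ rates, and that each dead enzyme neither makes nor degrades DNA but does block primer extension. Otherwise, a negative result could just mean bad protein. Also test both dead enzymes in helicase-only reactions, because inhibited unwinding would mimic switching, while stabilization, which extra δ may give T-antigen, could mask it.

I'd believe dose-dependent slowing of established strands that eases when you raise δ, with wild-type κ supporting continued growth where dead κ stalls it. That could just be κ binding after δ leaves, so to claim displacement, show that dead κ stops strands short of the length they reach with free δ washed or diluted away. A response at lower κ concentrations with ubiquitinated PCNA would strengthen the case, though switching needn't require it. If inhibition appears only at the highest dose and ignores δ concentration, suspect nonspecific DNA binding. A κ mutant defective in PCNA binding is the best way to settle that, so start making it now.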